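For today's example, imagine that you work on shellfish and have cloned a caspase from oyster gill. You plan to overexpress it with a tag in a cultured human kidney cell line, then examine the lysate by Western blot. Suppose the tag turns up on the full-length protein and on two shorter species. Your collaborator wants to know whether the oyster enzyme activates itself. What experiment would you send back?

Start by asking what an enzyme that cannot cut would look like in those cells. It need not stay in one piece. In melanoma cells, the overexpressed calpain-3 variant hMp84 gives much the same fragments after its active site is disabled, probably because other proteases cut it. We cannot assume the same outcome for an oyster caspase, but we cannot assign its bands by size either.

So take the very same construct, change the catalytic cysteine to serine, and sequence it. You have removed its activity and left its cleavage sites available. Transfect that mutant, the wild type and empty vector into the kidney cells in parallel. Keep floating cells as well as attached ones, run the samples on one gel, and check loading.

Now read across the lanes. A band found only with the wild type depends on its activity, whether through direct cutting or through cell death. A band that persists in the mutant forms without that activity. Send your collaborator this three-construct design, with instructions to exclude shared bands from the evidence for self-activation.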